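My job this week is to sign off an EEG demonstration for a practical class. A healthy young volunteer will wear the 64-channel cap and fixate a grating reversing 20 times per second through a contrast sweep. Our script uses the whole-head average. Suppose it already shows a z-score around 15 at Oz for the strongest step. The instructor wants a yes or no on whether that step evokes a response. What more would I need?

A hasty sign-off would go wrong if it passed this script as the best way to get thresholds. Those depend on faint steps near the significance cutoff. With young, healthy viewers and this stimulus, the whole-head average gives lower z-scores and poorer within-session repeatability than a reference made from O1, O2, Oz, POz and Iz. For threshold work I would subtract the mean of those five from every channel.

But the instructor is asking only whether the strongest step produces a response, and a z-score around 15 is far beyond 2.33. Raising it further could not change the answer. The whole-head average is perfectly adequate for confirming something that clear.

So I need only the ordinary calculation. The script averages that step's one-second epochs in time and takes the Fourier amplitude at 20 Hz. It then subtracts the mean amplitude at 13–18 and 22–27 Hz and divides by the standard deviation of those bins.

Given that reading, I'll leave the script alone and tell the instructor yes.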